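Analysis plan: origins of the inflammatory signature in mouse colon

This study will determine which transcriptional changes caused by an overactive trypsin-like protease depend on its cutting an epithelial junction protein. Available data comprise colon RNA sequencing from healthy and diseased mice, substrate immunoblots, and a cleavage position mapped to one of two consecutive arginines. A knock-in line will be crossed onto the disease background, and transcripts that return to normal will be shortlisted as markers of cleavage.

The allele will carry glutamine in place of the arginine directly preceding the cut, with its neighbor unchanged. Replacing both could yield little additional resistance and a functionally absent protein. The resulting injury could keep inflammatory transcripts high, causing us to misclassify them as independent of cleavage.

Sequencing will therefore wait until the line is qualified in vivo. Homozygotes without the disease mutation will be compared with wild-type, substrate-null and protease-null mice for survival, histology and tracer permeability. A profile like the substrate null will exclude the line, regardless of normal abundance, localization or dimerization. A profile like the protease null will suggest a need for physiological cleavage.

Cleaved-to-intact ratios (r) from one tissue blot will give suppression as (r_disease − r_knockin) / (r_disease − r_healthy), using knock-ins on the disease background. Only substantial residual cutting will justify another substitution.

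RNA will be collected after disease onset but before the allele's own defects emerge. Because the design has support from just one protein and may remain partly defective, mice carrying only the knock-in will also be sequenced.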